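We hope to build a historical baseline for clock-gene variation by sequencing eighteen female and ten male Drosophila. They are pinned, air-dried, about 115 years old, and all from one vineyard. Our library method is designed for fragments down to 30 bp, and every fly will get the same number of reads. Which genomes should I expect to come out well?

Fragmentation alarms most newcomers, but your method comfortably captures the roughly 50 bp inserts that you should get. Less obvious is that your samples came in two sizes when they were set out to dry. Tissue goes on degrading while it holds moisture, and a greater mass may hold it longer. Your females started at around 1.8 mg and your males at 1 mg, so a forecast based on weight could be backwards, leaving holes in the larger part of your baseline.

I would bet on the males. At this scale, how well a fly kept appears to matter more than how much fly there was, and one male can provide a good genome. Pencil in six to nine weak females and one weak male, meaning below 10× depth or 80% breadth. Those numbers are rough, drying is just a plausible explanation, and the pattern doesn't appear in every lab. Test it with a shallow run, comparing insert length, mapped fraction and duplication by sex, and keep most of your spare reads for females unless that run says otherwise.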